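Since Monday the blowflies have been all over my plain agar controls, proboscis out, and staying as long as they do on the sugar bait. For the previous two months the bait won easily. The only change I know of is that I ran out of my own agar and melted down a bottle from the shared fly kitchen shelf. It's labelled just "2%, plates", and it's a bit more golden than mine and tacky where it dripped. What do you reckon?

I reckon that bottle has sugar in it. Plain 2% agar isn't tacky, and a golden, sticky agar from a fly kitchen sounds like the apple juice and sucrose mix used for Drosophila egg collection plates. The "2%" probably refers only to the agar. Proboscis extension is just what blowflies do when their feet taste sugar, so your controls have probably become a second bait.

Ask whoever runs the kitchen for the recipe, then make fresh 2% agar from powder and water in clean glassware. Offer that, the borrowed agar and your bait side by side to the same batch of flies, after letting them drink water. If they ignore the fresh agar and settle on the other two, you have your answer. A glucose test strip on the wetted gel is quicker, though it will miss sucrose alone. If they also feed on the fresh agar, they are probably thirsty, so check their water supply and the room humidity.

Set aside all the runs since Monday that used the bottle and repeat them, remaking the bait too if it contained that agar. Wash the arenas well with hot water and detergent first, because flies spread sugar around in their regurgitation spots.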